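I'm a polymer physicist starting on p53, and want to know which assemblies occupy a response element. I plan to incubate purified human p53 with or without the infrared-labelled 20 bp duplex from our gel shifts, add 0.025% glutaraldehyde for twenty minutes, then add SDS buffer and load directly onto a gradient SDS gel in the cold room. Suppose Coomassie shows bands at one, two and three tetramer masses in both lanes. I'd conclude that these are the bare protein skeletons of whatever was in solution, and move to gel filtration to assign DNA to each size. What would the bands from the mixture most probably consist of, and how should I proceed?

Your reading requires the DNA to leave before or during electrophoresis. Glutaraldehyde mainly links protein lysines and reacts poorly with duplex DNA, so I wouldn't expect much covalent attachment. But does DNA have to be attached to stay?

A p53 tetramer places four core domains on a 20 bp response element, with its tetramerization domains providing another connection between subunits. Crosslinks within and between those domains could fix the assembly around the duplex. SDS normally releases DNA by unfolding the protein, but a crosslinked network cannot unfold freely, and you are loading cold without heating. SDS doesn't melt the duplex either. A short rod could slide out of a loose cage, so this is not true topological linkage, but a preserved, positively charged binding surface could make escape very slow.

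Would matching bands in the two lanes argue against retention? Hardly, since the duplex adds about 13 kDa to a tetramer of about 175 kDa, easily lost in a broad crosslinked band. Coomassie reports the protein, and p53 tetramerizes without DNA. The larger bands might include tetramers joined during fixation, so their presence alone doesn't establish occupancy. Gel filtration would struggle to resolve bound from empty assemblies, and would separate the larger sizes less cleanly than your gel.

I think it more likely than not that the mixture's bands include crosslinked p53 still holding duplex, especially at the tetramer position, alongside empty assemblies. Your label lets you test that directly, so scan the gel in the infrared before staining, because Coomassie itself fluoresces there. Include a matched reaction with a labelled scrambled duplex to distinguish recognition from incidental trapping. Sequence-dependent signal in a band would assign DNA to that size, and I'd move to gel filtration only if the label all runs free.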